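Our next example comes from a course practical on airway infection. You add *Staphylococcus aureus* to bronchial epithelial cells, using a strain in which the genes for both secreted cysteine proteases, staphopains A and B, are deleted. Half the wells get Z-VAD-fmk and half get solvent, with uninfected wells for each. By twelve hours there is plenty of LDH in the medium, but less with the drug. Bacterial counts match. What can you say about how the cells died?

A rushed answer would say that caspases are proven responsible, which goes too far, because this compound also inhibits host cathepsins and calpains. That is the everyday qualification. Do we need a bacterial one as well?

We would if these cells held ordinary wild-type *S. aureus*. Once in the cytosol, those bacteria use staphopain A to promote a death that looks like apoptosis, and Z-VAD-fmk inhibits that enzyme, at least in purified form. You could then be crediting caspases for an effect on the bacterium. Matching counts would not warn you, since the enzyme is dispensable for entry and early growth.

Now look at our strain. It makes neither staphopain, and a drug cannot protect cells by inhibiting an enzyme that is absent. There is no reason to add a staphopain titration to this practical.

So carry on in the standard way. Take each uninfected value away from its infected partner, divide the drug result by the solvent result, and subtract that ratio from one. Report this as protection at twelve hours, consistent with caspase involvement.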